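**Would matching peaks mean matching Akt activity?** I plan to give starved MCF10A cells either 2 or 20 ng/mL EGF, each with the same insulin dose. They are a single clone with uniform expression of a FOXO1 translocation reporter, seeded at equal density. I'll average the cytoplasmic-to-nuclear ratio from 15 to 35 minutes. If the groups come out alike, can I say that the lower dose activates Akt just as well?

**Best answer:** Unequal reporter levels are the standard objection, but your uniform clone disposes of that. The difficulty lies in reading a shared downstream target straight after stimulation. While several pathways are feeding one signal, equal totals needn't contain equal contributions from any of them.

Your interval sits inside the hour or so before this reporter becomes Akt-specific in starved MCF10A given EGF plus insulin. Some export during that time is probably the work of other kinases. Both scores would tend to exaggerate Akt, perhaps by different amounts, so you could declare the doses equivalent when they aren't.

Record for six hours, with unstimulated wells alongside. At each EGF dose, pretreat separate wells with vehicle, MK2206 or ipatasertib. Expect the inhibited traces to go up at first, then drop and remain low. When both drugs leave essentially none of the vehicle response, begin your window, typically 90-360 minutes, and compare per-cell medians after subtracting baseline. If traces crowd against a ceiling, record longer before calling them equal. If it's specifically the first half hour you care about, measure Akt or PRAS40 phosphorylation instead.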